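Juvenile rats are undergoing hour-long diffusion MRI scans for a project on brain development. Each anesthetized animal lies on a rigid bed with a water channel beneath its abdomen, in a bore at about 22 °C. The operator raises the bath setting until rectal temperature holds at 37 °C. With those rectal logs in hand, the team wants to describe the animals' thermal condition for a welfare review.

The usual approach treats rectal temperature as representing the whole animal, but heat can flow inward from the bed only if the contact is hotter than the core.

Let L be heat lost to the surroundings and M be metabolic heat. At steady state, the bed supplies Q = L − M. Transfer through contact area A, with conductance k per unit area, is approximately Q = kA(T_contact − T_core). Equating these gives:

T_contact − T_core = (L − M)/(kA).

Anesthesia lowers M, cool air raises L, and a rigid bed limits A. Because the operator fixes T_core, all three raise T_contact without changing the log. In mice, contact can reach a noxious 44–47 °C with the back near 35 °C. The size in rats needs its own measurement, and tissue below the interface may be cooler.

Using probes calibrated in the magnet, record the interface over the channel separately from other belly sites and the back. If it exceeds about 39 °C, warm the enclosure to near core temperature, which shrinks L − M. Then recheck both skin and core.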